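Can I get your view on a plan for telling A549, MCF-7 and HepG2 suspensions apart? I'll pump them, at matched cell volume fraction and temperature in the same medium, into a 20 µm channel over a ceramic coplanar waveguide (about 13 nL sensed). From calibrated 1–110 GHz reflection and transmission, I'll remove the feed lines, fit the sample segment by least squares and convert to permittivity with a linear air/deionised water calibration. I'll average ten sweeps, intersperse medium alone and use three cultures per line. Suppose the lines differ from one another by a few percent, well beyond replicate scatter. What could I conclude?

You could conclude that the three lines, as suspensions under these conditions, have reproducibly different dielectric responses, and that your sensor can tell them apart in about 13 nL without labels.

The part I'd think about is the air and water calibration. Medium has ionic loss that deionised water lacks, especially near 1 GHz, so you are extrapolating somewhat, and the absolute permittivity could be biased. Could that create a difference between lines, though? All three go through the same channel, the same feed-line removal and the same conversion, in the same medium. Their permittivities lie within a few percent of one another, so any smooth calibration error is nearly identical for each. An offset cancels in the comparison, and a gain error only rescales it. As a rough illustration, even a 10% gain error would turn a true 3% contrast into about 2.7% or 3.3%. It wouldn't make identical samples separate. A linear conversion also suits this geometry, since the line's capacitance and conductance vary almost linearly with the complex permittivity of the liquid above it.

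The things that could differ between samples are the ones you've controlled. Matching volume fraction means you aren't simply measuring how much medium the cells displace, and matching temperature matters because water's relaxation shifts by roughly 2–3% per degree. The interspersed medium runs track drift. Ten sweeps reduce instrument noise, while the three cultures provide the biological replication against which the separation should be judged.

At these frequencies the membrane largely stops shielding the cell interior, so differences in water, macromolecule and ion content are plausible sources of the contrast, though the spectra won't single one out. I'd plot each line's real and imaginary permittivity relative to the adjacent medium run, with the scatter between cultures, and report the bands where they separate best.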